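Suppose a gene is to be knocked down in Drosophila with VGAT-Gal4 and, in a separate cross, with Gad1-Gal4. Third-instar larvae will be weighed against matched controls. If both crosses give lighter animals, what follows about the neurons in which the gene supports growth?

Larval mass reflects knockdown in every cell a driver reaches. These drivers reach different populations, each only partly GABA-positive, and only VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs). Equal weights can therefore arise from different neurons.

Insulin readouts can miss an IPC contribution, so knock down with Ilp2-Gal4 regardless. Then try shielding IPCs in the VGAT-Gal4 cross with Ilp2-lexA::VP16 and lexAOP-Gal80, confirming protection by staining for your protein. Rescue relative to no-LexA controls implicates IPCs. Name each requirement after its driver until you show that the GABA-positive subset is responsible.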